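Can a healthy readout conceal a crippled component? Bloodstream trypanosomes, which are single-celled parasites, keep growing after losing most of the ATPase that charges their mitochondria. They have far more than they need, although losing nearly all of it kills them.

Bacteria with a badly impaired sensor kinase, a signalling enzyme, can likewise give a full reporter response, because the remaining activity suffices. Both readouts top out long before the underlying activity does.

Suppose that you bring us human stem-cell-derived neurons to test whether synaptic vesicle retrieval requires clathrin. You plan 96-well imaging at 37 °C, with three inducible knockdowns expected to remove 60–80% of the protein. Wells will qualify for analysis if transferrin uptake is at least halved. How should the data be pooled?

Your residual clathrin may resemble that spare enzyme, with retrieval as the undisturbed readout. Averaging all qualifying wells could then bury a real requirement.

In mouse hippocampal cultures, a quarter of normal clathrin can sustain retrieval while transferrin uptake largely fails, but an eighth cannot, even at physiological temperature. Results differ among labs, and your human cells need their own check. Please don't pool on the transferrin criterion. Stain each well for clathrin, add longer or stronger knockdowns reaching at least 90% loss, and plot each process against residual protein. If retrieval never falls, report only that it tolerates the depletion you reached.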